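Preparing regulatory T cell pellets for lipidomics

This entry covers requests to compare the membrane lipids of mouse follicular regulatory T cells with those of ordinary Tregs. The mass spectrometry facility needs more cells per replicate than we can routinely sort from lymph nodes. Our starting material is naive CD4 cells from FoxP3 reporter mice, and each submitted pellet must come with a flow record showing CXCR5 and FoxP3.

1. Plate 4×10⁴ cells in 200 µL complete RPMI per flat-bottom 96-plate well, precoated with anti-CD3 and anti-CD28 (2 µg/mL each). Scale by well number, since crowding probably changes IL-2 levels.
2. Include TGF-β, anti-IFN-γ and anti-IL-4 immediately, titrating from 5 ng/mL, 10 µg/mL and 10 µg/mL respectively. Early TGF-β induces CXCR5 alongside FoxP3.
3. Add nothing else. This matters most, because driving CXCR5 with IL-6/IL-21 or anti-IL-2 erodes induced FoxP3 and leaves you growing the wrong population. Tolerance of IL-6/IL-21 applies to Tregs recovered from immunised animals.
4. Reserve added IL-2 for the ordinary Treg comparator, because it represses CXCR5. Secreted IL-2 is sufficient in the other wells.
5. Sort on day 3.5 without any replating, anticipating about 40% double-positives or better. Pilot first, as this yield reflects one laboratory's experience.
6. Stain an aliquot for intracellular FoxP3, since reporter fluorescence can outlast the protein.
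7. Submit a small sample of freshly isolated Tfr cells too. Matching markers do not establish matching lipids.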